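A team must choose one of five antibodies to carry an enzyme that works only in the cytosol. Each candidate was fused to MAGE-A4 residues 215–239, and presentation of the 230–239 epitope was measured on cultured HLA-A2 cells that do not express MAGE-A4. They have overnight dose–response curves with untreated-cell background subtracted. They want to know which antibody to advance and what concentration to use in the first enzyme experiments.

Presentation arises through two routes. Cytosolic fusion is cut by the proteasome and loaded in the ER, while fusion that already ends at the epitope's anchor can load directly at the surface. Roughly,

signal = baseline + cytosolic contribution + surface contribution.

Subtracting untreated cells removes only the baseline. These constructs end at the anchor, so the surface term may dominate, misranking antibodies and suggesting too low a dose.

To eliminate that term, extend the C-terminus. To preserve the cytosolic term, make the extension long enough to process, meaning at least seven native residues and preferably 13–16. That gives 215–252 or 215–255. The lengths derive from one different epitope, so screen several.

Cold suppresses uptake and therefore isolates the surface term. Starting near 4 µM for staining, require no signal after 3 hours at 4 °C and strong signal after 18 hours at 37 °C. Verify that the remainder depends on escape, receptor, TAP and proteasome.

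Then repeat all five curves. Choose the antibody and a provisional concentration from those, and confirm with the enzyme itself.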